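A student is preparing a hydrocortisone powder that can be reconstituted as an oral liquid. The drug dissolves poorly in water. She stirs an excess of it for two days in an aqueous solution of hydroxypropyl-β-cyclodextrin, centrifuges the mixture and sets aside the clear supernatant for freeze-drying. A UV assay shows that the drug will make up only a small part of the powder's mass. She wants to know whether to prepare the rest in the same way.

**Question 1. When does stirring in water give needlessly low loading of a cyclodextrin carrier?**

It can do so when a poorly water-soluble drug is paired with an insoluble, crosslinked cyclodextrin nanosponge. Little dissolved drug is available to enter the network, and keeping only the supernatant discards loaded particles that settle. Soaking such a polymer in concentrated ethanolic drug and filtering off the solid can give roughly ten times the loading, provided it tolerates ethanol.

**Question 2. Does that apply to her preparation?**

It does not, because her cyclodextrin is uncrosslinked and in solution. There is no network to penetrate and no carrier particle to lose. Water drives hydrocortisone into the cavities, whereas ethanol would weaken that binding. The complex stays in the supernatant, and the pellet is surplus drug.

**Question 3. How should she proceed?**

She should freeze-dry the supernatant and make the remainder as planned. She can then assay a weighed portion and report 100 × drug mass / carrier mass, stating the denominator. A modest percentage is normal, since the host molecule is about four times heavier than its guest.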